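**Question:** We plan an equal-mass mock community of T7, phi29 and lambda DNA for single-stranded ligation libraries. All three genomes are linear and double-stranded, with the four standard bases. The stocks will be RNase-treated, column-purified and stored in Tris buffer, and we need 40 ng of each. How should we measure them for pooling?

**Best answer:** Most people would worry about leftover RNA, but your digestion and cleanup deal with that.

The subtler issue is whether one assay can treat three different materials alike. A detector that depends on local structure can undercount chemical variants. One antibody against a modified DNA base, for example, barely binds it when the opposite strand is unmodified, for unknown reasons.

In phage pools, the variant to watch is DNA like T4's, whose glucosylated hydroxymethylcytosines probably hinder the Qubit dye. It appears to read about threefold low, so too much goes in. Ligation recovers it fairly well, unlike multiple displacement amplification, and returns roughly two to three and a half times its nominal share.

That error requires altered bases, however, and your genomes are the ordinary double-stranded DNA for which the assay was designed. Measure each with the Qubit dsDNA kit and pool 40 ng apiece.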